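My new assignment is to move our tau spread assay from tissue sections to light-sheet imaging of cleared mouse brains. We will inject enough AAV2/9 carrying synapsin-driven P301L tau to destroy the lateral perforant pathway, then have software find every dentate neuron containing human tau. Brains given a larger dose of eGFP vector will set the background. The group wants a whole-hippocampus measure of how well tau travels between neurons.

A better microscope will not fix this comparison. When tau destroys the pathway, co-injected eGFP appears in dentate neurons too, probably because vector escapes dying terminals, though uptake of leaked protein is possible. My eGFP-only brains will have intact axons and will miss this, despite the larger dose.

I will add mice given both vectors in one injection, image both channels, and measure entorhinal survival and terminal loss. If dentate cell bodies contain eGFP, I will report the software's tally as tau-containing neurons and will not treat it as tau-specific propagation.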